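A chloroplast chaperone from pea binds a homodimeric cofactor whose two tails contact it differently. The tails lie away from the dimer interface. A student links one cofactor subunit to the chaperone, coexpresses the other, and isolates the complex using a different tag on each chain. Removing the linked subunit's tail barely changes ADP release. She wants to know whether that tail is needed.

**Does this show that the tail is dispensable?**

No. Losing its grip on the chaperone could break up the complex after purification.

**How could a broken complex look active?**

Released subunits still have tails. They pair into wild-type dimers that may stimulate the chaperone from solution.

**What should she do before deciding?**

She should measure every construct's mass by size exclusion with multiangle light scattering at assay temperature, ideally in assay buffer. Normal release supports dispensability only if the mutant remains one species of the correct mass. Free dimers or oversized assemblies leave the question open.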